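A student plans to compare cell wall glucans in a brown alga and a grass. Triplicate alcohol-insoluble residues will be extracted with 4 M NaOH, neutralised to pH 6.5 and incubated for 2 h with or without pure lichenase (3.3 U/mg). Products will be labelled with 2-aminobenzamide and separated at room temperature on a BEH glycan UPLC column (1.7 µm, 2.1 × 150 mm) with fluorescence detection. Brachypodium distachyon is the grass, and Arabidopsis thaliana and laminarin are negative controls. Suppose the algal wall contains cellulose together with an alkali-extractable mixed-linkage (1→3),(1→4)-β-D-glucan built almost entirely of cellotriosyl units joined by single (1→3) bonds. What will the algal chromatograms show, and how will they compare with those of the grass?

Alkali extracts the mixed-linkage glucan while leaving most cellulose insoluble. Lichenase cleaves a (1→4) bond immediately following a (1→3) bond, so a chain of cellotriosyl units yields almost entirely the trisaccharide Glc-(1→4)-Glc-(1→3)-Glc, or G4G3G. Each fragment receives one fluorescent label at its reducing end, making peak areas approximately proportional to molar amounts.

Could cellotriose or maltotriose be mistaken for this product? They might elute nearby, but pure lichenase does not release them from cellulose or starch, which lack the required linkage pattern. Any oligomers already present would also appear without enzyme, and Arabidopsis provides a further check because it contains cellulose but no mixed-linkage glucan. An enzyme-dependent trisaccharide peak can therefore be attributed to the mixed-linkage polymer.

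Grass mixed-linkage glucan contains both cellotriosyl and cellotetraosyl units, with a few longer stretches. It consequently also yields the tetrasaccharide G4G4G3G, which elutes later on this hydrophilic interaction column.

The digested algal samples will show essentially one new peak, at the same retention time as the grass G4G3G, with little or no tetrasaccharide. Brachypodium will show a major trisaccharide peak, a smaller but clear tetrasaccharide peak and traces of longer products, so the alga will have a much higher trisaccharide-to-tetrasaccharide ratio. These diagnostic peaks will be absent from the undigested samples, Arabidopsis and laminarin.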